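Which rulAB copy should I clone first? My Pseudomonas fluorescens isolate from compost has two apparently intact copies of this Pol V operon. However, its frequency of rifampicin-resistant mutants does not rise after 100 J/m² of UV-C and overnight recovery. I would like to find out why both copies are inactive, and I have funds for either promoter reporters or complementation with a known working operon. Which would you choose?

Hold off on cloning and rerun the assay at 0, 2, 5, 10, 20 and 100 J/m². You have not yet shown that either copy is inactive. Carrying several Pol V operons does not guarantee UV tolerance, and a sensitive isolate can look negative at your dose while responding strongly at a twentieth of it. Most likely, too few mutants survive, which you would never notice after regrowth.

Use independent mid-log cultures with matched medium, density and depth, plus controls with and without Pol V. Take survival counts right after exposure. Following overnight recovery in the dark, work out resistant cells per viable cell, then divide each dose's median by the zero-dose median. Compare by rank test, adjusting for the number of comparisons. Only a few strains underpin this advice, so let your own curve guide you, and drop below 2 J/m² if that dose responds best or kills heavily.

If induction appears, there may be no defect to explain. Spend the money on deletion and complementation, assayed at a responsive dose, to learn which copy contributes.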